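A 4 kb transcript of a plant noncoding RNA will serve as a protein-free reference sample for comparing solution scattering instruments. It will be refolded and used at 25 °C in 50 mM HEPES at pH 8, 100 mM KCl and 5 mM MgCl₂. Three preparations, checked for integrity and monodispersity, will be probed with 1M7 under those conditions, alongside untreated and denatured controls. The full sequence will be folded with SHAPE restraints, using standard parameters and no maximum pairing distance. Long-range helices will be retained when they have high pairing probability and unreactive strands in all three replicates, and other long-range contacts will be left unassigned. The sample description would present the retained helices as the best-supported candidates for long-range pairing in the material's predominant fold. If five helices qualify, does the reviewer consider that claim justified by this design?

SHAPE reactivity reports how flexible a nucleotide is, without identifying its partner. Two unreactive strands could pair with each other, pair separately with nearby sequences, or be held by tertiary contacts. Across 4 kb there are many possible partners, and calculated probabilities inherit the imperfections of the energy model. Three replicates establish that the reactivities are reproducible, but all three would share any modelling error. Some of the five helices could therefore be wrong.

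How much does that matter to the proposed description? It calls them the best-supported candidates, which is what this selection produces. The probability calculation weighs each helix against competing local pairings, and doubtful contacts remain unassigned. A distance limit would exclude the very pairings being assessed. Monodispersity does not guarantee a single fold, but strands that were open in most molecules would generally be reactive, so restricting the claim to the predominant fold is appropriate.

The probed RNA must also represent the material that goes into the instruments. Magnesium and potassium shape the fold, but their concentrations, the pH and the temperature are the same in both uses. Magnesium promotes backbone cleavage at alkaline pH, although this is slow at pH 8 and 25 °C compared with probing, and integrity is checked. The higher pH also shortens the life of 1M7, which still reports flexibility while it lasts. Its usual solvent, DMSO, can weaken marginal pairs, but brief exposure to a modest fraction is unlikely to create five reproducible, highly probable helices.

Pairing between molecules could masquerade as long-range pairing within one, but the monodispersity checks make substantial aggregation unlikely. No protein is present to protect unpaired bases, and the untreated and denatured controls account for background and sequence-dependent detection. Whether the RNA folds this way in a plant has no bearing on its use as a scattering reference.

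The claim is justified as worded, with high confidence in the selection and less in any individual pairing. The work should proceed as designed, with the five helices listed as candidates.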